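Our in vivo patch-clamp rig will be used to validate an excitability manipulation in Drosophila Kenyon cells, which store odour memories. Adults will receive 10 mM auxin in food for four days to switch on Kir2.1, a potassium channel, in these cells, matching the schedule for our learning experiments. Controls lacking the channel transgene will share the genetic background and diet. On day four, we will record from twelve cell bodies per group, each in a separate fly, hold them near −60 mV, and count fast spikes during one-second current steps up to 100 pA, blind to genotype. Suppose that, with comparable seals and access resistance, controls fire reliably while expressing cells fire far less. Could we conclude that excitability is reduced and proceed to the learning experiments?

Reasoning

Auxin reaches the whole fly, so four days at 10 mM could affect feeding, metabolism or neurons independently of Kir2.1. However, the controls eat the same food and share the genetic background, so a general drug effect should appear in both groups. Their reliable firing would also show that the diet leaves Kenyon cells able to spike.

At the electrode, I wonder whether injected current could escape through the seal and imitate an added potassium conductance. Kenyon cells have input resistances in the gigaohm range, so modest leaks matter. But seals and access are comparable, and the experimenter is blind, which leaves little reason for such losses to follow genotype. Holding near −60 mV removes any resting hyperpolarisation caused by Kir2.1, so it should, if anything, understate the silencing. The extra conductance remains, and each picoampere produces less depolarisation.

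Next, the spikes have to travel back to the cell body along a thin neurite, and they arrive small. Could expressing cells be firing unseen? The controls establish that this preparation resolves spikes, and Kir2.1 conducts progressively less with depolarisation, so it is much better placed to prevent a cell from reaching threshold than to erase spikes already under way. Large steps could also suppress firing through depolarisation block, since 100 pA across even one gigaohm would nominally give 100 mV. Yet a lower input resistance makes expressing cells less prone to that, and the smaller steps cover the range below it.

Finally, the counts become a group comparison. Each cell comes from a separate fly, giving twelve independent observations per group, which is ample for a large, consistent difference. Recording on day four also tests the same induction period that the learning experiments will use.

I am confident that the result described would support reduced Kenyon cell excitability under this induction schedule. You could draw that conclusion and proceed to the learning experiments as planned.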